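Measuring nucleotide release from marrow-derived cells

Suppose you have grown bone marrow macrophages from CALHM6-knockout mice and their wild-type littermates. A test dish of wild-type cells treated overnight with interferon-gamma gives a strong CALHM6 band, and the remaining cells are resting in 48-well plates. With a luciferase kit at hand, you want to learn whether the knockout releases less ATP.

A strong band does not establish that a channel is at the surface. CALHM6 lies mostly inside the cell until recruited, which probably explains why the short EDTA treatment used for CALHM1 leaves the two genotypes looking alike.

Collect ATP while activation is under way instead. Keep the resting cells in ordinary medium with its calcium, and add poly(I:C) at 50 µg/ml plus LPS at 100 ng/ml. Include 1 mM ARL 67156 throughout to protect the slowly released ATP. After three undisturbed hours at 37°C, compare the genotypes' rises above their inhibitor-only controls.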